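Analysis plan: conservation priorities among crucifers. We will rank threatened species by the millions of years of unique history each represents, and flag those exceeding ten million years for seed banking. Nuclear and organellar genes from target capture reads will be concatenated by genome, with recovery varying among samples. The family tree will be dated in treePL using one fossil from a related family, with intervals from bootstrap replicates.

Our cutoff depends on absolute ages, which a steady topology cannot vouch for. In one plant family at least, single-fossil treePL crown ages from identical reads can differ by 15–20 million years, far beyond the bootstrap interval, on nearly the same backbone. We will therefore date each genome requiring 15%, 50% and 80% of genes per sample. Separately, on a fixed topology, we will compare codon-aware and ordinary alignments, then vary smoothing and calibration bounds. Each species will be listed with its range of values, and any range crossing ten million years will send that species to individual review.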